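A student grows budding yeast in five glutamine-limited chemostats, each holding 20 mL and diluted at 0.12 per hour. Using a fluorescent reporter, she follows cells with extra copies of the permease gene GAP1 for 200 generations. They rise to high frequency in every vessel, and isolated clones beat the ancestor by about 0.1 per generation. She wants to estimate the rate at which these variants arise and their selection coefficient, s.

Fit an explicit chemostat simulation to the trajectories, because a Wright–Fisher model is likely to overstate the formation rate here.

**Question 1. Why wouldn't a close Wright–Fisher fit that agrees with her competitions be enough?**

Wright–Fisher lacks overlapping generations, nutrient-dependent growth and a start-up phase. It can compensate for mistimed sweeps by raising the rate while leaving s correct, and competitions test only s. Near s = 0.1, expect roughly three- to fivefold inflation and a credible region that misses the true value, even when effective population size is matched. Which omission matters most is unknown.

**Question 2. How should she carry out the analysis?**

She first describes the ancestor, the GAP1 variant and other beneficial mutants with these equations:

gᵢ = rᵢS/(S + k)

dxᵢ/dt = xᵢ(gᵢ − D)

dS/dt = D(S₀ − S) − Σxᵢgᵢ/Y

The symbols denote actual and maximum growth rates (g, r), density (x), vessel and feed glutamine (S, S₀), half-saturation (k), dilution (D) and yield (Y). One generation takes ln(2)/D, about 5.8 hours, and s = ln(2) × (r_variant/r_ancestor − 1).

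Next she simulates from inoculation, sampling Poisson divisions, washouts and mutations in brief increments and matching her experimental generation zero. She trains a spline-flow posterior estimator on 100,000 runs drawn from broad log-uniform priors, and retrains on independent runs to check agreement. Finally, she fits each vessel alone, drops late nonmonotonic points if they spoil the initial sweep's fit, and tests other rates and effects for competing mutations.

**Question 3. Can she salvage an existing Wright–Fisher estimate?**

Yes. She can fit both models to chemostat simulations with known parameters resembling hers, note interval coverage, and divide her estimate by the estimated-to-true rate ratio. Failing that, she can divide the estimate by four and its lower and upper limits by five and three, respectively, calling the result approximate. That shortcut has thin support, and even the chemostat rate awaits confirmation by direct measurement.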